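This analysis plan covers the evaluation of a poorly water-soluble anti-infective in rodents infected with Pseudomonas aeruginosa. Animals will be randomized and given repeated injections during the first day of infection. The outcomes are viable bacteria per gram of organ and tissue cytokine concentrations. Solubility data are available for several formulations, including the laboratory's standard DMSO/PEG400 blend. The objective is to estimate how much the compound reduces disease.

Select the vehicle for biological inactivity before considering solubility, starting with aqueous cyclodextrin. Ordinary PEG400 strengths inhibit P. aeruginosa, and 5% DMSO/40% PEG400 can suppress organ burden and cytokines even when injected remotely. A matched control cannot recover benefit hidden this way. Because evidence across models is sparse, first compare the candidate vehicle with equal-volume saline in infected animals, using the planned route and schedule. Require any shift to be small relative to the anticipated drug effect. In the main study, report vehicle minus saline alongside drug minus vehicle for every outcome.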